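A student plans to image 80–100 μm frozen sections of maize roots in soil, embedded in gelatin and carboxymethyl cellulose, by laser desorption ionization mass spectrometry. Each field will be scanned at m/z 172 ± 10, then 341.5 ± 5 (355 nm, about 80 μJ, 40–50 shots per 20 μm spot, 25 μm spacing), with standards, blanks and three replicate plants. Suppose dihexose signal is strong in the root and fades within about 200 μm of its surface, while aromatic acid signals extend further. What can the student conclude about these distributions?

Because the dihexose is measured second, the first question is whether the earlier scan consumes it. The spots cover about half the field, and 40–50 shots could remove or alter some surface material. However, sugars barely absorb at 355 nm, and the section is thick relative to the layer usually sampled by ultraviolet desorption. The strong root signal also shows that plenty survives there. Absorbing soil particles could cause greater loss outside the root, but creating a gradual decline would require much more destruction at 200 μm than at 50 μm, in similar soil receiving the same exposure. That is unlikely. Uniform loss would lower the profile and bring the detection limit somewhat closer without creating the gradient. Reversing the scan order on an adjacent section would readily size this effect.

Ionization efficiency matters more for the wording. Aromatic acids generally respond better than sugars to an ultraviolet laser without added matrix, and tissue and soil give different ion yields. A severalfold response difference is plausible and could shift the distance at which each compound disappears. It would not readily explain a reproducible decline across roughly eight pixels within the soil. Comparing profile shapes above the blank, with standards applied to soil, is therefore more informative than comparing raw intensities or last detectable pixels.

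The student can conclude that dihexose signal is concentrated in the root and its immediate surroundings, falling to background within about 200 μm, while aromatic acid signals remain detectable further out under these conditions. This is consistent with root-derived sugar being rapidly consumed or diluted, although the images do not establish that mechanism or show that the acids came from the root. The distance describes detectable signal rather than a boundary beyond which sugar is absent, and the assignment should remain dihexose because mass alone cannot distinguish sucrose from its isomers.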